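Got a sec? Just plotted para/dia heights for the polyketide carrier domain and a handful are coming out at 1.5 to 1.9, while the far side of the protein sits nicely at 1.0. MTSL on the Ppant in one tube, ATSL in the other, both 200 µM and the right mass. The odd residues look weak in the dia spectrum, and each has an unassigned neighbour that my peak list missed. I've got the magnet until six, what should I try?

Reduce the MTSL sample with ascorbate and use that as your reference. Your ATSL peaks are almost certainly split, so you're dividing by only part of the signal. Picking a component holding 55 to 65% would give about those ratios. ATSL's acetyl group can restrict the Ppant arm and create two long-lived states of identical mass, whereas reducing MTSL adds just one hydrogen.

First collect all the para data you need. Then add fresh, pH-matched sodium ascorbate to 1 to 2 mM from a 100 mM stock. Allow up to two hours at 25 °C, check with short HSQCs that the peaks have stopped recovering, and rerun with the para settings. You should see single peaks close to holo. Avoid DTT and TCEP, which remove the tag.

While it reduces, overlay the ATSL spectrum on untagged holo. Neighbours landing exactly on holo suggest tag loss, so recheck that tube's mass. Otherwise, you probably have two states of the arm, perhaps both docked on the surface, and relabelling won't help. With spare time, run the ATSL tube 10 °C warmer and look for merging or a reversible population change.

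If six comes too soon, sum each pair's volumes and compare with para volumes, which should bring the ratios to about 1 or below. Wait for the reduced reference before deriving distances, since the arm may sit differently with each tag. Check the other residues for missed partners too, because splitting can make a real PRE look like an innocent 1.0.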